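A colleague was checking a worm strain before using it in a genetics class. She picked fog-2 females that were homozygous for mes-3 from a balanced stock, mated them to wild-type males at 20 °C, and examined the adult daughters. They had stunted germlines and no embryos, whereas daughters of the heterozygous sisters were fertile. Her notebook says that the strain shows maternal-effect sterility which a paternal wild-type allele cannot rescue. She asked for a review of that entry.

Rejecting this entry because the females carried fog-2 would discard a sound result. The choice of feminizing mutation becomes a concern when sperm lack H3K27me3 and the mother still supplies MES-3. Sterility in that cross reportedly needs mes-3/+; fem-2(ts) mothers, with feminization at 24 °C and offspring reared at 15 °C as the conditions known to work. Fertile offspring from other mothers could then be a false negative.

Here the fathers were wild type, so their sperm carried the mark. The mothers were mes-3 homozygotes and supplied no functional MES-3 to their eggs. That is the classic maternal effect, which needs no help from fem-2. The fog-2 mutation simply ensures that the daughters are cross-progeny, each with a functional paternal allele.

Her reading therefore stands. She should tabulate sterile daughters as a fraction of all daughters scored for each maternal genotype, record the rearing temperature of 20 °C, and keep the heterozygous sisters as the class control. The strain can be used as planned.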